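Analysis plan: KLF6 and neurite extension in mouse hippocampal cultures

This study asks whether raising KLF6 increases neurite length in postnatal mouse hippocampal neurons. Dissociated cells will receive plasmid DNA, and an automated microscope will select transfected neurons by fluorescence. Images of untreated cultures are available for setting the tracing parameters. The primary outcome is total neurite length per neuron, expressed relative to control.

**Constructs.** The primary comparison will use untagged, wildtype KLF6, ending at its own stop codon and driven by CMV, without a VP16 domain. EBFP in the same backbone will serve as the control.

We will not base this comparison on KLF6-2A-mCherry. That configuration can forfeit around two thirds of the growth effect, enough to hide real activity, although it suits the closely related VP16-KLF7. Residual 2A amino acids, incomplete separation and reduced expression are all possible explanations. Neither bright fluorescence nor a western band of the expected size would demonstrate full function.

**Labeling.** Every transfection will contain a separate EGFP plasmid and the test or control plasmid at 1:4, with total DNA held constant. We expect roughly nine in ten green neurons or more to express both, so reporter-only cells should dilute the effect only slightly. We will verify elevated KLF6 in green neurons by immunostaining and revise the ratio if overlap is poor.

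**Sampling.** Cultures will include neurons from around postnatal day 7, because faster baseline growth in younger cells may obscure a benefit. After two to three days, we will trace βIII-tubulin in no fewer than 200 EGFP-positive neurons per condition, using at least three litters.

**Inference.** We will compare culture means, matched by litter, and report the difference with its confidence interval.

**Alternative constructs.** Should later imaging require a linked reporter, it will be run beside untagged KLF6 and the control. Retained activity will be computed from mean lengths as (linked − control)/(untagged − control), and only a value near one will justify adoption. Any negative finding with a tagged construct will be retested without the tag.

**Uncertainty.** Support for the 2A penalty is limited to one configuration in rat cortical neurons. Its size is approximate and may differ in mouse hippocampus. Reporter-first and IRES designs would need the same functional check.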